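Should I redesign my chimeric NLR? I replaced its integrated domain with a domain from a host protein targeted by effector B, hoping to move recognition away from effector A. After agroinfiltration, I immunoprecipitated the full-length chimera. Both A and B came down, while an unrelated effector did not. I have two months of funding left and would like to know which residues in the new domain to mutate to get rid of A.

Hold off on mutagenesis, because A may not be touching that domain. Most of your chimera is still the parent protein, and anything attached to those parts, even through a plant protein, ends up on the beads. Your unrelated effector addresses general stickiness but cannot tell you where A sits.

Clone a version with the domain removed and its neighbours fused. Repeat the co-IP with parent, chimera and deletion, each against A and B, checking that inputs are comparable. Also measure both effectors against the purified new domain by calorimetry.

The deciding experiment is activation. Coexpress chimera, helper NLR and each effector, and score cell death beside spots lacking effector or helper. If B binds the domain and triggers death, while A does neither and still comes down with the deletion, your switch has worked and needs no redesign. If A also triggers death, recognition really is broader.

This sort of leftover association is documented for very few receptors, so let your own deletion show whether it applies.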